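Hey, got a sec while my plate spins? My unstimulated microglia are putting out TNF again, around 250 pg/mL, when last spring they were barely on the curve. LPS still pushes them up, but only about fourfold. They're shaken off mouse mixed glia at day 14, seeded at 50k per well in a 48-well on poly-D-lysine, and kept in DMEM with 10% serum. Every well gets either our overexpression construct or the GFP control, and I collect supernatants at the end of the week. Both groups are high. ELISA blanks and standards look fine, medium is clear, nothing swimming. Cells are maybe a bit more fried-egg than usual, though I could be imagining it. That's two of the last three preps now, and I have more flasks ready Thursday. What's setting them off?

My first suspect is the construct delivery. Every well gets a vector, so your unstimulated cells have still seen foreign nucleic acid, delivery reagent and any impurities in the stock. Both groups being high points away from your gene, and a batch change since spring could explain why it's new.

- The vector or delivery step is likeliest. For plasmid, use an endotoxin-free prep and less DNA and lipid. For virus, use purified stock at the lowest useful dose, since crude supernatant carries producer cell debris and leftover plasmid.
- Endotoxin in the serum, medium or coating comes next, and it leaves the medium clear. Compare lots and bottles across your good and bad preps, and replace whatever tracks with high TNF.
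- Mycoplasma is also invisible. Run a PCR on spent flask medium before Thursday, include any virus producer cells, and discard positives.
- A rough harvest or dying cells could contribute. Check viability, shake more gently and rest the cells for 48 hours before treatment.

On Thursday, set up triplicates of untouched cells, reagent or vehicle alone, your usual GFP dose and a quarter dose. Add untouched cells in fresh medium with a different serum lot. Sample 24 hours after delivery and at your usual endpoint.

If only treated wells are high, it's delivery, and the reagent control tells you which part. If untouched cells are high but settle in the new medium, replace the medium and serum. If everything is high, look at the flasks and coating. Should even clean, low-dose vector activate them, allow longer recovery, or switch from transfection to purified lentivirus if you're using plasmid. For a small insert, AAV-DJ (CBh promoter, 5 × 10^4 genomes per cell) is another option, as it can express in neonatal mouse microglia within two days with little activation. Results vary between labs, so first check GFP and baseline TNF against untouched cells.

For the real assay, change the medium just before LPS and collect all wells six hours later, so you aren't counting TNF left from earlier in the week. The fourfold response may simply reflect the raised baseline, so compare absolute LPS values with spring's. The fried-egg shape fits activation, but is too common in serum to tell you much.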